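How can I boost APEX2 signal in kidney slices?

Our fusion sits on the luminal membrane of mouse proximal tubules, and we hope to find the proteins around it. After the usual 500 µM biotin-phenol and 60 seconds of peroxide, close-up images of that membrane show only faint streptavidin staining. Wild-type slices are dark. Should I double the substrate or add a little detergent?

Accepted answer: First widen the field to include the tubular basement membrane. Excess radicals can label distant matrix brightly while your bait stays dim, and dark wild-type slices cannot rule that out.

If biotin peaks there, go down in substrate, stepping from 500 through 50 and 20 to 10 µM, or cut the reaction to 15 seconds. Stop when co-stained bait and biotin reliably overlap. Redo this whenever you change slice preparation or target compartment. The evidence comes from HRP in one tissue and extends to APEX2 only through shared chemistry, so confirm it by imaging.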